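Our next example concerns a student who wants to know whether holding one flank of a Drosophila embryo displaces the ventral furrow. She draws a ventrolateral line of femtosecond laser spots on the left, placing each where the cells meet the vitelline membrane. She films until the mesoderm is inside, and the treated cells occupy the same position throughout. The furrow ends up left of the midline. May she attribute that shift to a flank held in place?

She should go ahead and interpret the shift as a response to one fixed flank. We would hesitate if she had aimed 2–5 μm beneath the tissue surface, because such bonds resist for a while and then let go. But her spots lay right at the boundary between cells and membrane, which is where lasting attachments form, and her film shows them holding to the end. She can therefore measure the furrow's offset against untreated embryos in the ordinary way, treating the line as stationary for the entire recording.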